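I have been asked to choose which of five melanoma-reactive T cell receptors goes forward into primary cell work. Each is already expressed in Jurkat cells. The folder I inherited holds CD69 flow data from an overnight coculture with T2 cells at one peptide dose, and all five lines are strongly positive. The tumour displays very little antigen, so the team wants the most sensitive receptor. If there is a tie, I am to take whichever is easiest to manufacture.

The usual move would be to rank the overnight values, but that could hand me a false tie. CD69 builds towards a plateau, so a receptor needing roughly ten times more antigen can catch up by morning. I could end up advancing the weakest candidate.

I need a new coculture, stopped at about 4 hours. That time rests on limited evidence, so I will first pilot 2, 4, 6 and 20 hours and check that the best responder is above background and still climbing.

After confirming similar surface CD3 and multimer binding relative to CD3, I will mix 100,000 Jurkat cells with 50,000 T2 cells in triplicate across a peptide titration. My controls will be vehicle, receptor-negative cells and plate-bound anti-CD3, all stopped together. The anti-CD3 responses must match before I credit any difference to a receptor.

I will record CD69 intensity and percentage positive on live Jurkat cells, then nominate the receptor reaching a common response at the lowest dose. Any remaining tie calls for earlier sampling. The primary cells will need their own time course.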